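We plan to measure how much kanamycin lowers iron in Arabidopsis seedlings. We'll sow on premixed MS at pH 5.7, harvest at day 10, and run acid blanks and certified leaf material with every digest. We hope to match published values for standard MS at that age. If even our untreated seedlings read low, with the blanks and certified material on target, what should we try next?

Most people would blame iron lost during digestion, but good recovery from the certified leaf would answer that. I'd look at your assumption that two materials with one name are interchangeable. Sources differ in ways that nobody specifies, and a sensitive assay reports those differences as properties of the sample. A nucleic acid drug can pass a stability test in one human serum and fail in another, because sera differ in the enzymes that degrade it.

Your equivalent of the serum is the MS powder. A premix can contain citrate, 50 µM in one product, although the standard recipe has none. Citrate can lower seedling iron, adding to the effect of kanamycin, so both groups could read low and you might wrongly doubt the published values. It can also separate genotypes in zinc content.

Ask your supplier for the full composition, and make a baseline from individual salts. Divide it, add 0, 0.5 or 1 mL of 100 mM citrate per litre, and match the pH. Run each with and without kanamycin, beside your premix. If citrate is responsible, adding the premix's concentration to your own medium should reproduce the low iron.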